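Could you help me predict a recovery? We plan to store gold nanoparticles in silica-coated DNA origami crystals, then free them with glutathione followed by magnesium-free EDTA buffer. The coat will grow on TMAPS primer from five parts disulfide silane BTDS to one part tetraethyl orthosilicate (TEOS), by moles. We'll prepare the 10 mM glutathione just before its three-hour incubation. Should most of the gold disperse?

Oxidised glutathione would be the common worry, but yours will be fresh. Look instead at the shared pot of precursors. A material grown from a mixture reflects how quickly each component joins, as well as how much was offered. TEOS probably outruns the bulkier BTDS and encases the DNA in uncleavable silica, so your gold may stay locked in intact crystals.

A fivefold excess of BTDS is thus no guarantee of a degradable coat. Reports from other groups vary, so check before committing valuable particles.

I would drop TEOS and offset the slower growth with plenty of BTDS. Shake 40 µL of crystals (30 nM monomers) with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C. Add about 1.9 µL of neat BTDS, warm in steps to room temperature over eight hours, and shake overnight. Rehearse your release with and without glutathione, allowing at least three hours in EDTA. The crystals should disperse only after reduction.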